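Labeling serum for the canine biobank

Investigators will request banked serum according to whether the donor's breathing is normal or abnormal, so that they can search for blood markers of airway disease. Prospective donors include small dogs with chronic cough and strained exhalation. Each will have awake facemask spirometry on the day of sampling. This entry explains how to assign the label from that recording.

Labeling by expiratory scooping or flattening puts affected donors among the controls. Small dogs with severe bronchomalacia and expiratory effort show neither, exhaling quickly and then trailing off in a tail that barely registers against volume.

1. Calculate the fraction of expiratory time remaining once flow drops below 25% of peak, because this exposes the tail.
2. Divide the expiratory volume-time area by tidal volume times expiratory time, to capture early emptying.
3. Using unvalidated starting cutoffs, label fractions above 0.14 or areas of 31% or less abnormal. Exclude those donors from controls and refer them for bronchoscopic diagnosis.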